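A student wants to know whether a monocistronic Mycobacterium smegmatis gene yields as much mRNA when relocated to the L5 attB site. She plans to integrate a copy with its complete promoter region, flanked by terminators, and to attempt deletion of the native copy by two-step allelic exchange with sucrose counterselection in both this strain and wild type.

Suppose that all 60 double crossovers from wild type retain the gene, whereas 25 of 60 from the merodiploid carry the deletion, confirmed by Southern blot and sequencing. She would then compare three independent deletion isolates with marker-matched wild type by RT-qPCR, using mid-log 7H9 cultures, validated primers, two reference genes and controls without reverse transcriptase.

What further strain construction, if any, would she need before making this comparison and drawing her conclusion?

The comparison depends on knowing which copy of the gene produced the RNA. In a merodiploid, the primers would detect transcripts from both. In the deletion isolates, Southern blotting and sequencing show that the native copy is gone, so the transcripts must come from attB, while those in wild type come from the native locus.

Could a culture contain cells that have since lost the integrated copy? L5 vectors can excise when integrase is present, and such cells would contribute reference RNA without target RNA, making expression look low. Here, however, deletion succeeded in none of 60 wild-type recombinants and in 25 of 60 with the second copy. Does that mean cells without the gene would simply die out? Not necessarily, since a mutant can be hard to recover through recombination and sucrose selection yet grow well once made. Excision is ordinarily rare, though, and she can grow both strains with selection for their shared marker to keep any such cells from accumulating.

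If she wanted to call the gene essential, she would need to go further and try removing or depleting the integrated copy. Her question is only how much mRNA that copy yields, and her isolates already carry it as their sole source of the transcript, whether or not a null could live. The gene is monocistronic and keeps its whole promoter region, while the terminators limit transcription from surrounding DNA. Deletions were also common in the merodiploid, so the isolates are unlikely to be rare variants with boosted expression.

She needs no further strain construction. She should run the RT-qPCR as planned and report the ratio of relocated to native mRNA, with its confidence interval, for mid-log growth in 7H9.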